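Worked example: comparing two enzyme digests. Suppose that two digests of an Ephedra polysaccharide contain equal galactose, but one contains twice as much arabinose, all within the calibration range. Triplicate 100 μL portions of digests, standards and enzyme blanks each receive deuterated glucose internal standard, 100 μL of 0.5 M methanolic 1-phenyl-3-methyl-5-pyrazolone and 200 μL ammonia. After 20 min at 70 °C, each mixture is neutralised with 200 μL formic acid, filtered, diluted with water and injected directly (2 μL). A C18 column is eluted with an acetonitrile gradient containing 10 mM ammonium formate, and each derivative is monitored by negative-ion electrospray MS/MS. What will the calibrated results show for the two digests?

Under mildly alkaline conditions, two molecules of the pyrazolone (PMP) attach to the reducing end of each sugar, making it hydrophobic enough to be retained on C18 and easy to ionise. Each mixture contains 50 μmol of reagent, a large excess over the sugar in a typical digest, so doubling the arabinose will not limit the labelling of either sugar. The galactose and arabinose derivatives have masses of about 510 and 480 Da and are monitored separately.

Many PMP protocols remove leftover reagent with chloroform, so does injecting without that extraction matter? Ammonia and formic acid form volatile ammonium formate, which elutes near the solvent front and leaves little deposit in the source. The remaining PMP is diluted, injected in only 2 μL, largely separated from the derivatives on the column and excluded from their mass transitions. Standards and both digests also carry essentially the same excess, so any remaining effect on response is built into the calibration. Skipping the extraction should not distort this comparison.

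Each peak area is divided by that of the deuterated glucose derivative, converted to an amount using that sugar's own curve and corrected for the enzyme blank. The results will show equal galactose in the two digests, within replicate scatter, and about twice as much arabinose in one as in the other. That digest's arabinose-to-galactose ratio will therefore also be doubled.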